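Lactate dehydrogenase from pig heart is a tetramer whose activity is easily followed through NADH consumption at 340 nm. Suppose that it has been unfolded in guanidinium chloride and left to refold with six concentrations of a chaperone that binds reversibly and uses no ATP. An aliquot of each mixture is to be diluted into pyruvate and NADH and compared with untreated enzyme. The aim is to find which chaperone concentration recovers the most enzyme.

Record each reaction until it stops accelerating, and calculate recovery from its steepest sustained linear segment. Try 30–60 minutes with the highest chaperone concentration first, using little enough enzyme that NADH lasts. Keep the enzyme amount and dilution constant, and fit each trace separately, treating falling absorbance as a positive rate:

Yield (%) = 100 × (steepest sample rate − blank rate)/(steepest native rate − blank rate).

Initial rates fall short because a chaperone can hold subunits that are almost fully folded but still unassembled. In the cuvette, these subunits must find partners while the chaperone keeps recapturing them, so activity can take ten minutes or more to emerge. More chaperone means a longer delay and a greater undercount, which can make a useful concentration look inhibitory.

The resulting yield includes subunits that were ready to assemble. It is a lower bound if substrate depletion or product buildup cuts the acceleration short. This behavior is known from GAPDH with trigger factor, so check it for lactate dehydrogenase: more enzyme at a fixed chaperone ratio should shorten the lag.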